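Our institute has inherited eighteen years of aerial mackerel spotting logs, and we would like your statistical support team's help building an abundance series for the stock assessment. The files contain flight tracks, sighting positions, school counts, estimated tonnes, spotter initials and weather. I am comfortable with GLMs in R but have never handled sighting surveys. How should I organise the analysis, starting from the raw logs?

I would build a relative index of tonnes seen per unit of search effort, standardised with a GAM, which is a short step from your GLMs. Spotters only see surface fish, so let the assessment estimate catchability.

Start by reconstructing effort, which will be most of the work. Keep the raw files untouched and script the cleaning. Separate searching from transit and circling, using speed and turning rate, then cut search tracks into segments of about 10 km. Attach sightings, spotter and weather to each, keeping all the zeros. Check that flights with no sightings were logged.

Next, map coverage by year and tabulate spotters against years. Choose a core area and season covered in most years. Spotters must overlap in time for you to separate their effects from abundance. Interview any you can find about changes in equipment, recording and how they chose where to fly.

In mgcv, start with tonnes ~ year + s(x, y) + s(day_of_year) + s(time_of_day) + sea_state + s(spotter, bs = "re") + offset(log(km)), using family = tw(), REML, projected coordinates, and year and spotter as factors. Predict each year over the same grid under fixed conditions, sum, and scale to a mean of one. Bootstrap whole flights within years, about 500 times, for CVs.

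If tonnage estimates vary greatly among spotters, model school counts with a negative binomial and school size separately. If the fish or coverage shift between years, use a spatiotemporal model in sdmTMB.

Distance sampling, through Distance and dsm, is worthwhile only if positions give reliable distances from the track before the aircraft turned to inspect. Even then, first plot total schools and tonnes in equal-width distance bands. Spotters may split loose patches near the track and lump them farther out, so a detection curve can inflate biomass by correcting for schools already counted. If the totals stay flat, keep the GAM above and use that range as a fixed strip.

The main danger is targeted searching, which can keep sighting rates high while the stock declines. Rerun without repeat visits to known aggregations, drop each spotter in turn, and compare the trend with the proportion of occupied segments.

Send us an early, a middle and a recent season first, so we can settle the effort rules before you process all eighteen.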